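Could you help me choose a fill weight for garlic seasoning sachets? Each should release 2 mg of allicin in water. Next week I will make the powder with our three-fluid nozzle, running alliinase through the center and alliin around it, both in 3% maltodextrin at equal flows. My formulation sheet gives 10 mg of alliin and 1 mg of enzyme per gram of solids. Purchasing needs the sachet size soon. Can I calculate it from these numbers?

Swap the feeds so that alliin runs inside and alliinase outside, then size the sachets from measured yield. Your planned arrangement can cost more than a fifth of the allicin through reaction during drying. Small alliin molecules probably diffuse into the core, where enzyme stays wet and active longest. That matters more than heat damage, which is slight in maltodextrin with a 120 °C inlet and an outlet at or below 50 °C.

Your formulation sets only a ceiling. Each milligram of alliin can give 0.46 mg of allicin, so you could reach 4.6 mg per gram and would need at least 0.44 g per sachet.

For the real figure, dissolve a weighed sample, wait an hour, and assay it alongside a matching blend of separately dried ingredients. They should agree. Divide 2 mg by your powder's yield in mg per gram to get the fill in grams. The channel advice rests on one laboratory dryer, so check both arrangements on yours. Order moisture-proof sachets, since humidity also starts the reaction.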